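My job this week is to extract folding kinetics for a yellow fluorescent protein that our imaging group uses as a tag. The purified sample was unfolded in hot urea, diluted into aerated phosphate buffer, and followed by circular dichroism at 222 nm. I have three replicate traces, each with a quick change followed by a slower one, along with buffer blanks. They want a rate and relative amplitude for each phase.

Could the slow part be chromophore maturation? That is a concern when recovery is read by chromophore fluorescence, because immature molecules can refold and then light up late as they oxidize. These traces record far-UV ellipticity, which follows backbone structure, and oxidation inside an already folded barrel should add no appreciable signal. I can proceed normally. I will subtract the blanks, fit two exponentials plus an offset, check the residuals, and report both as folding phases, dividing each amplitude by their sum.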